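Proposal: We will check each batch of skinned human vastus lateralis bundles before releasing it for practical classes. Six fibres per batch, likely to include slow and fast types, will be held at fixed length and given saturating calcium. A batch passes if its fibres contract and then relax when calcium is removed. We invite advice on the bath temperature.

Review: The customary choice is a cool bath, which means leaving physiological conditions to protect a supposedly delicate specimen. That misleads when the protection alters the answer being sought. In fibre kinetics it can: phosphate with acidosis slows MHC IIA fibres at 25°C but quickens them at 37°C. Nor is cooling needed there, since both types usually withstand three warm minutes given glutaraldehyde-fixed ends, a first activation at 15°C and minute length changes.

Your pass mark, however, involves no rate or magnitude. Cool fibres will cycle more slowly and pull less hard, but working ones will still contract and relax. Run the check at 15°C with your ordinary mounting.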